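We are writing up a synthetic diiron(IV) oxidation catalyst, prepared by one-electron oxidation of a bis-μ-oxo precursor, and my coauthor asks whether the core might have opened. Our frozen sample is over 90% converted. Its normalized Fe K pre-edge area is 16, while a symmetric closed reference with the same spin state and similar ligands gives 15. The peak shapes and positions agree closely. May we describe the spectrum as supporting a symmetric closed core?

Yes, the usual reference comparison works here. Trouble arises when a pre-edge is several times stronger than the reference, since either a terminal oxo or uneven bridges could explain the excess, and only further evidence such as Fe–Fe distance and Mössbauer equivalence can separate them. Your areas of 16 and 15 agree within an uncertainty of about 10%, leaving no excess to explain. Confirm that the scans show no beam damage, fit both spectra with the same background, and show them overlaid. Report the areas with their errors as supporting a symmetric closed core.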